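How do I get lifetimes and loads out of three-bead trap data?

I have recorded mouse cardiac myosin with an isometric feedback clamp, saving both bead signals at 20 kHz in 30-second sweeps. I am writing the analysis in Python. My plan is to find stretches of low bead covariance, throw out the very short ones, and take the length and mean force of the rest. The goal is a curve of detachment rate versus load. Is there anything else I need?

Yes, you need a merging pass before you throw anything out. Under feedback, covariance can spike for less than about 5 ms in the middle of an attachment, sometimes all the way to the unbound peak. Your code would count that as a detachment.

Each measured rate then becomes roughly the true rate plus the rate of false breaks. If those two are similar at high load, your estimate there doubles, and the curve flattens. Forces suffer as well, since subtracting a "baseline" from inside the same attachment pulls them toward zero. A length filter fixes neither problem.

Write the code in this order:

1. Compute sliding covariance with the smallest window W that resolves two states, generally 8–15 ms. Fit a pair of Gaussians for each sweep.
2. Collect candidates that travel from the unbound mean to the bound mean and back. Set their boundaries using the threshold that minimizes the distributions' overlap.
3. Estimate baseline force and noise for the motor bead (the one in the steered trap) from long unbound periods nearby.
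4. **Loop over all gaps, and merge across each one that is shorter than 2W and contains no return of motor-bead force to baseline.** Let merges chain, since an attachment may break repeatedly. Without the force condition, you would swallow real fast rebindings.
5. Now delete events shorter than the dead time, 2W. For a single exponential, account for it by fitting duration minus 2W.
6. Take mean motor-bead force from 2 ms past the start to 2 ms before the final end. Subtract the baseline following that end. Waiting 4 ms is a starting point, but verify relaxation on your rig.

Plot the merged events over force to confirm that load continues through the closed gaps. Be wary near zero force, where this tells you nothing, and with slow feedback, which can hide real detachments. The spikes' cause and frequency are unsettled and 2W is a practical choice, so report your merged fraction and show fits with different limits and with merging disabled.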